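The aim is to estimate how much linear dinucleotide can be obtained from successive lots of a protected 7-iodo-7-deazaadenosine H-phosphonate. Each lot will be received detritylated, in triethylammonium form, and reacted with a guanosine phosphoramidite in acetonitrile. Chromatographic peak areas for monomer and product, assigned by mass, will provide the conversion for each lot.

Direct coupling would understate what a lot can deliver, because the untreated salt has poor solubility and gives poor conversion, even with surplus pyridinium trifluoroacetate or with ethylthiotetrazole. Every lot will therefore receive about 9 equivalents of dichloroacetic acid and 10 of water in dichloromethane for 10 minutes, despite lacking DMT, followed by about 18 of pyridine. Evaporation and three anhydrous acetonitrile co-evaporations leave a more soluble residue that couples without additional activator. That residue will be used unwashed, and its conversion will be reported as the lot's result.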